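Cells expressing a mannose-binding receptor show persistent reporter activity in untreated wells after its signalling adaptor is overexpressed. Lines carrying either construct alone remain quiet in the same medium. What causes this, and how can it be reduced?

The likeliest explanation is that extra adaptor brings more receptor to the surface and amplifies its signalling, pushing a previously silent input over threshold. Neither construct alone provides enough complete complexes. That input has three plausible sources:

1. My first suspect is mannose-rich glycans on the same or neighbouring cells. Dectin-2 can recognise these, but your receptor needs testing. Background that rises with density or conditioned medium supports this. Keep cultures sparse and healthy, and wash them before assays.
2. Crowded complexes may signal without any ligand. Lower expression is the remedy.
3. Serum glycoproteins may stimulate the receptor, which the quiet control lines cannot exclude. Try another serum lot or serum-free medium.

First, compare plain medium, 25 mM mannose as a competitor and 25 mM of a nonbinding sugar (galactose for dectin-2). Test densities and sera alongside, allowing two to three days for a stable reporter such as GFP to decay. A mannose-specific drop supports glycan recognition, provided an unrelated pathway still responds normally. To confirm, express a sugar-binding mutant with the adaptor at matched surface levels. A quiet mutant indicates glycan recognition, while an active one indicates ligand-independent signalling.

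Whatever the source, I'd reduce the adaptor using a weaker promoter or an MOI around 0.3, sort for moderate receptor expression, and screen clones for fold response to a known ligand. Check separation between doses too, since brighter, more sensitive cells can distinguish them less well. Sorting only for reporter-negative cells tends to fail because the stimulus remains. If background persists, make the adaptor inducible or change the host line.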